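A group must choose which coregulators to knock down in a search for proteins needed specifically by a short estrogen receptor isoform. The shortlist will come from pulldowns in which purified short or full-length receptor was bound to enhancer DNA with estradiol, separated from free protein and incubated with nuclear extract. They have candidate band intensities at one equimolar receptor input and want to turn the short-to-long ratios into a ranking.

The ranking inherits whatever shapes those ratios. At input x, write a band's intensity as S(x) = B + R(x)q(x), where B is the no-receptor background, R is receptor remaining after washing, and q is recovery per retained receptor.

A single-input ranking treats q as constant. Yet q can fall enough that extra receptor lowers S, even with DNA to spare and free receptor removed. Receptor released into the extract might compete for coactivators, although that mechanism is untested and the decline's generality is uncertain. Isoforms that bind DNA equally can peak several-fold apart, so overloading one could distort the whole shortlist.

It follows that x must be chosen from measured recruitment:

1. Fix all other conditions and run complete pulldowns in twofold steps from about 0.06 to 4 µg, plus zero.
2. For each isoform, select the lowest x that nearly maximizes S − B for a known shared coactivator outside the candidate list. Confirm with a second coactivator.
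3. Measure candidates at those inputs in three independent pulldowns, reporting absolute recovery and q = (S − B)/R.
4. Prioritize differences that persist at neighboring inputs and in chromatin immunoprecipitation.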